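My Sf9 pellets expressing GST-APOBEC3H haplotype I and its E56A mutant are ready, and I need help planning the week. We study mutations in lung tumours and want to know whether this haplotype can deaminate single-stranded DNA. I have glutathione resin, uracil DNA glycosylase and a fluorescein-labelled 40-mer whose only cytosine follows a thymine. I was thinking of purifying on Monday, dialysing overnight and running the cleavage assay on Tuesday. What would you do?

Run the assay on Monday, with the protein still on the resin. This fusion can lose all detectable activity on elution, so a blank on Tuesday would not show that haplotype I is inactive. Even bound enzyme declines in the fridge.

1. Wash the loaded beads with cold PBS containing 250 mM NaCl and 1% Triton X-100, then repeat without detergent.
2. Resuspend them to 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Using a wide-bore tip, immediately combine 18 µL of mixed slurry with 2 µL of 1 µM oligonucleotide.
4. Keep the beads suspended at 37°C for two hours.
5. Spin, treat the supernatant with glycosylase followed by alkali, and resolve it on a denaturing gel.

After background subtraction, the fraction deaminated is product/(product + remaining substrate). E56A and no-glycosylase samples should be blank, while a uracil-containing oligonucleotide exposed to beads should be cleaved.

The elution loss is unexplained and unquantified. You can check it by comparing equal amounts of bound and eluted protein from Monday's batch.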